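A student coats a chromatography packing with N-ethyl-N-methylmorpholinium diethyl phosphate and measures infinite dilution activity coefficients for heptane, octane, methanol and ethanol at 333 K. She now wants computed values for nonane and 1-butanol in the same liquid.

Which COSMO-RS level should she try for nonane?

She should try the cheapest, BP-SVP-AM1, which usually comes nearest despite underestimating. BP-TZVP falls further short, and BP-TZVPD-FINE overshoots alkanes roughly tenfold.

Should butanol get the same treatment?

No. FINE generally does best for alcohols, ketones and ethers, so the choice follows the solute family.

How can she confirm both choices, given that findings vary between laboratories?

She should predict her measured solutes at all three levels, on the experimental ion-pair basis, and select each family's smallest root mean square of ln(predicted/measured).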